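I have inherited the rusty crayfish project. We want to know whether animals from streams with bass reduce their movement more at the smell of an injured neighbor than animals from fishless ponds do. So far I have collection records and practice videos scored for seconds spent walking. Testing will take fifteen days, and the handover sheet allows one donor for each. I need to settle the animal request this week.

With a new donor every day, an unusually potent animal could pass for an unusually responsive test group. A single pool would prevent that. In northern crayfish, promptly frozen wound rinse lasts about a month and works even at one donor per 10 L of dosing solution. Mine is another species, though, and labs disagree about freezing, so I must first compare fresh rinse, frozen rinse and water at my intended dilution.

If both rinses suppress walking similarly relative to water, the main experiment needs three donors instead of fifteen. I will chill a mixed-sex trio for ten minutes, kill them by midline splitting, and section both claw palms and three abdominal joints. Flushing every face with 10 mL gives 100 mL apiece. The filtered, combined rinse goes straight to −20°C in single-day tubes.

I will dilute each tube tenfold after thawing and use it within about 3.5 hours, at 20 mL per 10 L. Water trials across all fifteen days will help me spot fading.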